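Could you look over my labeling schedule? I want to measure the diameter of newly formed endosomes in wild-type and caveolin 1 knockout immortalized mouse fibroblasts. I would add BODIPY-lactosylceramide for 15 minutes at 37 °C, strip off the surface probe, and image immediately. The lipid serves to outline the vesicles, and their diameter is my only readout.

Keep your 15-minute pulse. Short labeling misleads when the question is where added glycosphingolipid eventually collects, because some immortalized mouse fibroblasts without caveolin 1 retain it in late endosomes or lysosomes only after hours of loading. That result varies by lab, so anyone studying storage should confirm it locally. You are sizing new endosomes, and the lipid's later destination cannot alter that measurement. Hours of loading would just light up older compartments too. Pulse both lines identically, strip, image at once, and measure diameters from coded files.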